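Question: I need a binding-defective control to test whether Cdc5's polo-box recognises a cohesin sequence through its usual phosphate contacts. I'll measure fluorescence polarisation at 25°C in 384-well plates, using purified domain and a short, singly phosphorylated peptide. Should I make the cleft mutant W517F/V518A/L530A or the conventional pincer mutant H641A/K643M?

Best answer: Whenever a couple of substitutions supply the negative control, ask whether the assay could turn leftover activity into a large signal. That happens with Cdc5 in cells. The pincer mutant keeps about 50–70% of its chromatin immunoprecipitation signal at cohesin sites, perhaps helped by its intact cleft and multiple docking sites on the partner. It takes a cleft mutation to remove nearly all recruitment there.

You, however, have an isolated domain and one short phosphopeptide in solution. Those are the conditions in which pincer mutations do cripple binding. They also remove exactly the contacts you're asking about, whereas the hydrophobic cleft substitutions address other contacts and could disturb folding.

Make H641A/K643M. Titrate it and the wild-type domain over the same concentrations against a fixed amount of peptide, and compare the binding curves.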